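About fifteen hertz is all that separates glycine from myo-inositol in a high-field magnetic resonance spectrum, and in mouse spinal cord the lines are wider than that. So you see one peak. Habit from the brain says myo-inositol, but in lumbar cord it is probably mostly glycine.

Now picture a western blot. You are testing whether mutants of the enzyme TTLL11 still attach glutamates to tubulin. An unidentified protein runs between the two tubulins and stays modified when they don't. Draw one box around the region, and a poor mutant looks respectable. Each time, a neighbour's signal has been booked to the molecule we came for.

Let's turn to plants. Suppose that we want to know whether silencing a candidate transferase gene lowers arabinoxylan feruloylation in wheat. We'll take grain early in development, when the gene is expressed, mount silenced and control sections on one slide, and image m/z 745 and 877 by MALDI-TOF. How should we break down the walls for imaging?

Once more we are drawing a box on one axis, and everything in the box will go by our target's name. Who is the neighbour this time? You have to know that young wheat arabinoxylan is heavily acetylated. Xylanase alone gives strong acetylated peaks at 743 and 875, with M+2 isotopes about a tenth as intense, enough to drown our targets. Like that middle band, they could stay put while the real signal drops. We would dismiss a gene that matters.

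With the blot you can improve the separation. Here that would take a resolving power near 70,000, so we move the neighbour instead. Digest both genotypes with xylanase plus acetylxylan esterase, which takes off the acetyls and lets the feruloylated oligomers show. Establish with a standard that ferulate survives. Start at about 5 U/mL xylanase, for three hours at 40 °C in saturated humidity, and raise the esterase until 743 and 875 are undetectable. Then compare the genotypes by their feruloylated-to-nonferuloylated ratios.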